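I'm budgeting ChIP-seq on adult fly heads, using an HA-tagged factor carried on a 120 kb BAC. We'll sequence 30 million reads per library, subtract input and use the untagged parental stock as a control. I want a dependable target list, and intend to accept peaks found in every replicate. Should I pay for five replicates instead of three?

Consider first what all your tagged samples have, apart from the tag, that the controls lack. If a fixed trait contributes to a measurement, repetition reproduces its contribution faithfully. Mice with spinal compression can walk worse despite better motor capacity, probably because they are guarding against pain, and filming more walks wouldn't correct the ranking.

Every one of your replicates carries an extra 120 kb of genome, whose reads align to the original locus. Probably for that reason, suspect peaks can accumulate throughout the interval and survive both controls. Evidence on the size is limited, but they can exceed a quarter of a short list. Your rule could certify the factor's neighbours as targets with five replicates as easily as with three.

Keep three, and add a filtering step. Locate both clone ends and withhold every call between them, however reproducible. Build the motif from outside peaks, then return individual calls only with independent backing, such as a strong match beside a distinct summit. Assign genes afterwards.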